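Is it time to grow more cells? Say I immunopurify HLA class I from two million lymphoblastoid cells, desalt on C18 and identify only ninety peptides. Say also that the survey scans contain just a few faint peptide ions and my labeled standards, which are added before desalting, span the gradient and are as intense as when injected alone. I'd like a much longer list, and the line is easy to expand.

A hasty diagnosis of dirty sample would cost you a cleanup and gain nothing. Low counts mislead when C18 carries over detergents or polymers that suppress peptide ionization and compete for fragmentation. That calls for a hydrophilic interaction tip.

Your standards, however, come through desalting at full intensity in otherwise sparse scans. Peptides are therefore neither being lost on the tip nor suppressed, and nothing is crowding them out of selection. You simply have little material. Grow around 100 million cells, scale the antibody beads accordingly, and use the same C18 procedure.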